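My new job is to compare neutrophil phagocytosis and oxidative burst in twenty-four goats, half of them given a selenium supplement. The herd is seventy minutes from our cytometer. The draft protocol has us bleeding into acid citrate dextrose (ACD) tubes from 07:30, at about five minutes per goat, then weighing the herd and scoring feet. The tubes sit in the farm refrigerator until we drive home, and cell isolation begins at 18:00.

The first tube would be ten and a half hours old when isolation begins. In cattle, chilled blood stored that long yields many apoptotic neutrophils with reduced burst, and ACD protects them no better than EDTA. I have no grounds to assume that goat cells last longer, so transport is the thing to fix.

1. I will provisionally require isolation to start within three hours of the first bleed. That limit rests on limited evidence from healthy cattle and needs validating in goats.

2. From 180 minutes I subtract 10 for packing, 70 for driving, 10 for handover and 20 as a margin. That leaves 70 minutes, so twelve goats fit and twenty-four do not.

3. I will use two mornings, with six goats per treatment on each and the same timing relative to feeding. A courier takes the tubes while we do the weighing, and a colleague starts isolation by 10:30.

4. I will alternate treatments and record bleeding and isolation times for every tube, since measured phagocytosis can shift even inside the window.

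5. I will identify neutrophils with a granulocyte marker confirmed for goats and stain with annexin V and propidium iodide. Viability is double-negative neutrophils divided by all neutrophils. Scatter will exclude only debris, because tight gates hide dying cells, while dye exclusion alone misses early apoptosis.

6. I will fix and report glucose in the assay medium. It can raise burst and might mask an impairment, so I will consider running both none and 7.2 mM.

7. Before the main work, I will process paired tubes immediately and at the longest planned delay, comparing function and counting individual preparations that reach 80% viability. If many fail, we shorten the delay or isolate at the farm.

Once the real data arrive, I will plot every outcome against delay.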